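When you synthesise rhesus lymphocryptovirus (rhLCV) glycoprotein H (gH) to compare with Epstein-Barr virus (EBV) gH, it is natural to trust RefSeq and expect close homologues in matched constructs to express similarly. However, gH in the RefSeq genome, NC_006146.1, differs from gH in PX501811, an infectious bacterial artificial chromosome clone of the same LCL 8664 strain. The reference has three extra base pairs near codon 614, where four residues, including a cysteine, are replaced by five different ones. The reading frame stays intact and overall identity stays high, so the discrepancy is easy to miss. Checking an insert against its design cannot reveal it.

The RefSeq version is reported to have severely impaired expression from mammalian constructs relative to the PX501811 version, although this is less certain than the sequence difference. The altered segment is the likely but unproven cause, as other construct differences could contribute. The extra bases may be an assembly error, but their origin isn't established.

Most other genes in this genome show no significant discrepancy, so the reference remains a reasonable starting point for them. Don't assume that other rarely resequenced viral references are either affected or safe. Comparing a reference residue by residue with an independent sequence from the same strain works for finding differences that overall identity hides.

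For rhLCV gH, translate your design or existing insert and compare it with PX501811 around residue 614. A match rules out this discrepancy as a reason for low expression. If your construct carries the RefSeq segment, first try changing only that segment to match PX501811, and run the original alongside it with the same vector, tag and supply of the partner protein gL.

Do not take a weaker band than EBV gH as proof of either a species difference or a fault in this segment. How either rhLCV version expresses relative to EBV gH isn't established, so don't assume that the change will equalise yields. It also isn't established how far the expression defect extends across cell lines, with or without gL, in soluble versus full-length gH, or in virus. Don't count on any of these settings to avoid it.

Before ordering rhLCV gH or interpreting its yield, check which version you have, and make PX501811 the first one you try.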